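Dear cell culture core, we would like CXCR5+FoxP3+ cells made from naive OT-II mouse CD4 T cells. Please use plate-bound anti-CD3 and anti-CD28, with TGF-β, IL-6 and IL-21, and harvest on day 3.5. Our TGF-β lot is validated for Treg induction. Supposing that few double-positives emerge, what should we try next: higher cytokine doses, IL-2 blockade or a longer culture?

Reply: Inactive TGF-β would normally be the first suspect, but your validation rules that out.

All your fallbacks intensify or prolong the same treatment. When a product needs two qualities, a poor yield may mean that the stimulus for one is abolishing the other. Escalating then cannot recover what is missing.

In this culture the missing quality will be FoxP3, which IL-6 plus IL-21 almost eliminates by day 3.5. Anti-IL-2 reduces it as well. You would spend mice on stronger mixtures and might decide that OT-II cells are refractory. Tolerance of the cytokine pair belongs to Tregs isolated from immunised animals, and does not extend to your starting cells.

We recommend removing ingredients, preferably in the first run. TGF-β can induce both markers with only the IL-2 that the cells secrete. We would seed 4×10⁴ cells per 200 µL well with TGF-β, anti-IFN-γ and anti-IL-4, titrating from 5 ng/mL TGF-β and 10 µg/mL of each antibody. We would keep IL-6 plus IL-21 only as a gating control, neither supply nor neutralise IL-2, and harvest on day 3.5, expecting roughly 40% or more double-positives.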